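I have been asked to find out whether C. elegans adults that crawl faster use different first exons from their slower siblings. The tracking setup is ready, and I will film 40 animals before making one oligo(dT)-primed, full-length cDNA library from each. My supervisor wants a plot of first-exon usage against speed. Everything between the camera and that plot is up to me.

I can only count first exons that are still attached to their tails, so extraction comes first. My habitual detergent and proteinase K digest could fragment the RNA, even with shearing and cleanup afterward, and normal yields would hide that. I will instead bead-mill each undigested worm immediately in RLT with 1% beta-mercaptoethanol, trying two 2-minute runs at 20–30 Hz, then column-purify. Recovery should be similar. The integrity evidence comes from pools, so I will pilot on pools by electrophoresis and check every individual library for 3′ bias before plotting anything.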